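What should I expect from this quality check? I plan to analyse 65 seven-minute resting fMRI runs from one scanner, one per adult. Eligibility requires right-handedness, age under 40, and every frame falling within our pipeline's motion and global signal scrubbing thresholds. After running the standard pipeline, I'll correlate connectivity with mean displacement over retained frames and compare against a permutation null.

Best answer: People often worry about scanner differences confounding these correlations, but you have only one scanner.

Your check does resemble a risky practice, scoring a sample after its worst parts have been removed. With scrubbed data, mean motion can look ordinary while connectivity depends on how many frames people lost. But that requires frames to be lost, and none of yours can cross a threshold. Everyone will have zero scrubbed frames and 100% retention.

Expect your average to describe each complete run, and read the check in the normal way. A pass isn't guaranteed, since small movements can still affect connectivity. Run it as planned: overlap above 95% indicates little widespread linear association with mean motion, and a lower value means reconsidering your denoising.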